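Someone studying cattle immunity would naturally assume that refrigerated morning blood will keep until evening. Yet its neutrophils, a kind of white cell, start dying within hours, and changing the anticoagulant doesn't help. Isolation has to begin within about three hours.

An analyst might equally trust a frozen water extract of a dried blood spot. Its content of the metabolite NAD+ can nevertheless climb, probably because enzymes survive and keep making it. Both samples remain active during storage, and so misrepresent the moment of collection.

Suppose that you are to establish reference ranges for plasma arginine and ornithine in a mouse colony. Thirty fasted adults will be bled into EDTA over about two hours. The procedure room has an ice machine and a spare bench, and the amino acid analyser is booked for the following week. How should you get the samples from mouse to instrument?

A long collection session invites a queue of samples that can still react. Match the parts:

| Element | Earlier cases | Mouse blood |
|---|---|---|
| Trusted protection | Refrigerator or freezer | Ice |
| Continuing process | Cell death or probable enzyme action | Probably arginase action |
| What falls | Living neutrophils | Arginine |
| What rises | Dying cells or NAD+ | Ornithine |

Queued tubes could give a range that is too low for arginine and too high for ornithine, making normal mice look abnormal later. The three-hour allowance for cattle cells does not carry over. Two hours on ice can already leave mouse arginine below 20 µM and ornithine above 150 µM, even after a clean draw.

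Put a centrifuge on the spare bench and stagger the animals so that every tube is spun immediately. Remove the plasma, quick-freeze it and store it at −80°C, recording the time from draw to freezing. Because plasma itself contains arginase, have the analyst deproteinize it promptly on thawing.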